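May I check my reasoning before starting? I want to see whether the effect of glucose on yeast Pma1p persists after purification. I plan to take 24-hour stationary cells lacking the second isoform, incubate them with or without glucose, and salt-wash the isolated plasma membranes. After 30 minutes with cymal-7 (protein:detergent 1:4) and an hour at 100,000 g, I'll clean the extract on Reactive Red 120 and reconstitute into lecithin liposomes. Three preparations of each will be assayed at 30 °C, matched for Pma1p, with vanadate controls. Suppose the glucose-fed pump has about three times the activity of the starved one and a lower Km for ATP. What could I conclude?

The useful feature of your design is that glucose is given only to living cells, and everything afterwards is the same for both samples. Salt washing, solubilization and the dye step remove most loosely associated proteins and metabolites, and both pumps end up in the same lecithin. With the second isoform absent, vanadate blanks subtracted and Pma1p matched, a difference that survives points to the pump itself.

The step I would pause over is the cymal-7. Pma1p is held back by its C-terminal tail, and a detergent could loosen that restraint, leaving the starved enzyme more active than it was in the cell. Could that produce your result? It would raise the starved pump's rate and lower its Km, making it resemble the glucose-fed one. Complete release would erase the difference, and partial release would shrink it. To create your gap, the detergent would have to act differently on the two pumps, which would itself mean that glucose had left a lasting difference between them. Since you still see threefold, the starved pump has evidently kept a substantial part of its inhibition, and the concern doesn't alter the interpretation.

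The Km is helpful too. Simply having more active or accessible enzyme in one set of liposomes would scale the rate without changing the ATP concentration needed for half-maximal activity. A higher rate together with a lower Km is the familiar signature of glucose activation, and it fits with phosphorylation of the tail relieving autoinhibition, although these assays don't identify the modification.

So, with the three preparations agreeing, you could conclude that glucose activation persists through purification and reconstitution. The pump carries a stable change that gives it about threefold higher activity and a higher apparent affinity for ATP, and maintaining that state requires neither continued glucose signalling nor the intact native membrane.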